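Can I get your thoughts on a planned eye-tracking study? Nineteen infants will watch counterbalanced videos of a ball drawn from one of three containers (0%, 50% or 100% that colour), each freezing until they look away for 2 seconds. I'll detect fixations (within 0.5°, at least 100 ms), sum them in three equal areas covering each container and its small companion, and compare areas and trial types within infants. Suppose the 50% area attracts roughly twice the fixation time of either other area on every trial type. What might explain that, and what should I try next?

The likeliest explanation is a standing visual preference for that area. A mixture of two colours has more contrast and detail than a uniform set, and if the mixed container sits in the middle, infants' central bias will add to its pull. Interest in uncertainty is possible, but this result would not single it out. Next, I would vary position and appearance separately from probability.

The main clue is that the preference is the same on every trial type. A response to the outcome should shift with the container sampled or the ball drawn, whereas a fixed feature of the display should attract looking throughout.

Could summing fixation time create the effect, given that some infants and trials yield much more looking? All three equal areas are available for the same duration within each trial, and you compare them within infants. Converting to proportions divides all three by the same total, leaving their ratio in that trial unchanged. Long lookers weigh more in the mean, but that would not generate a consistent twofold preference, so the sums are fine.

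For the follow-up, rotate the mixed container through all three positions and record a baseline before any draw. Add an equally colourful, patterned container whose outcome is certain, such as one holding identical two-coloured balls. Looking that follows the centre indicates position, looking at both patterned sets indicates visual complexity, and a remaining preference for the mixture would support interest in uncertainty.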